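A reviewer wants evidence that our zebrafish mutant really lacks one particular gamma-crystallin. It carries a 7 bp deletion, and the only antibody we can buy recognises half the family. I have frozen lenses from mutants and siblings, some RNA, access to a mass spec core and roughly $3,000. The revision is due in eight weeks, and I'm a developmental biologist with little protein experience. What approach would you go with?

I'd use targeted mass spectrometry (parallel reaction monitoring, or PRM), which can distinguish your crystallin from its relatives by its unique peptides.

1. This week, send the core the wild-type and predicted mutant sequences, plus the whole family. Ask for two or three unique peptides, ideally downstream of the deletion, and one upstream to check for a truncated product. If trypsin gives too few, ask about Glu-C or chymotrypsin.

2. Submit four or five samples per genotype, age matched and preferably using homozygous wild-type siblings. One adult lens or a few dozen larval lenses per sample should suffice. Have the core extract whole lenses in SDS, so insoluble protein is included.

3. Run a wild-type pilot by week two to confirm the peptides are detectable, then order crude heavy-labelled versions. These often take three to four weeks and show that the assay works even where your protein is missing.

4. Run PRM by week six, including other crystallins as loading controls. Have mutants injected first, after a blank, because wild-type carryover can look like residual protein.

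5. Dilute wild-type digest into mutant digest at 10%, 1% and 0.1% to establish your detection limit. Show the peptide traces and report the protein as undetectable, below that percentage of wild type.

If the core also runs an untargeted survey, even a true null may show a few weak "unique" peptides, so check them by PRM against wild type before concluding that protein remains.

This will probably fit $3,000 at academic rates, but get a quote. If standards are too slow or costly, label-free PRM with the same dilution series is usually convincing.

Meanwhile, sequence the mutant cDNA to confirm the frameshift and check for splicing that restores the frame. Paralogue-specific qPCR adds support if the transcript is reduced, although a stop in the last exon usually escapes nonsense-mediated decay.

If no unique peptide works, ask for intact protein mass analysis, which suits these small, abundant proteins. I'd skip the western, since the relatives will run together.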